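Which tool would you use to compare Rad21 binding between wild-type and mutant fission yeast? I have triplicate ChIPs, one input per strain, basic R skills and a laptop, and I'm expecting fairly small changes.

I'd use DiffBind with its DESeq2 analysis, which needs little R, handles triplicates well and runs easily on a laptop.

1. Call peaks with MACS3 against each strain's input, using a genome size of 1.26e7.
2. Count peaks found in at least two samples, with summits = 250. Turn off input subtraction, which adds noise, but check the inputs for copy number differences and local differences at changed peaks.
3. Include preparation batch in the design if applicable, and use 5% FDR without a fold change cutoff.

Choose csaw if you expect spreading or changes within broad domains. Examine centromeric repeats separately, as mapping quality filters discard their reads. Highly transcribed genes can exceed input without real binding, so if changes cluster there, check them with untagged controls for both strains (if Rad21 is tagged) or an independent assay.

Neither tool reliably detects a uniform genome-wide change without a spike-in, so test that possibility by ChIP-qPCR or calibrated ChIP with budding yeast.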